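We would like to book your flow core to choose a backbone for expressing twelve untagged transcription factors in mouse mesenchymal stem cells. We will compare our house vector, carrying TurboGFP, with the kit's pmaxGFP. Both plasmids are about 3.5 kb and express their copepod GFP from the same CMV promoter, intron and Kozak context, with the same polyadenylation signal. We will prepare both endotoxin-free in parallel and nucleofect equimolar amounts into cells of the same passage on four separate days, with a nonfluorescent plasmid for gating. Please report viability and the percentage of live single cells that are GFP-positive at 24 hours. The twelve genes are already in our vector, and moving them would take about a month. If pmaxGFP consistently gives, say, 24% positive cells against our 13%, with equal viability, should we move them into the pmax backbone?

The month of cloning pays off only if the advantage stays with the backbone once GFP has been removed. Your design makes a consistent difference believable. Parallel endotoxin-free preparations, equimolar doses and matched cells remove the usual handling explanations, four days cover variation in nucleofection, and equal viability argues against one plasmid simply killing more cells.

What would produce nearly twice as many positives, though? The plasmids are the same size and share their promoter, intron, Kozak context and polyadenylation signal, so the main reasons for better delivery or expression are already matched. Their remaining bacterial sequences could matter, for instance through CpG content. But the reporter changes along with the backbone. Two copepod GFPs, however closely related, cannot be assumed to have the same codon usage, folding, stability or brightness in your cells.

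That matters because our cytometer calls a cell positive only when its fluorescence clears a threshold. Mesenchymal stem cells are quite autofluorescent, and nucleofection delivers a wide range of plasmid doses, so many expressing cells may sit near that threshold at 24 hours. A reporter that yields more signal would lift some of them across it, and could turn 13% into 24% with identical delivery and transcription. Your nonfluorescent control locates the background but cannot reveal expressing cells hidden within it. Comparing fluorescence intensities would carry the same ambiguity. If the reporter is responsible, the whole gain disappears when you replace it with a transcription factor.

I cannot say which explanation is right, but with so much of the two backbones matched, the reporter is too plausible to ignore. One new construct would separate them for much less work than twelve.

I would leave the genes where they are for now. Put the exact pmaxGFP coding sequence into your house vector and bring it as a third arm on the same four days. If it closes the gap, keep your vector, and move the genes only if pmax still wins clearly with the identical reporter.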